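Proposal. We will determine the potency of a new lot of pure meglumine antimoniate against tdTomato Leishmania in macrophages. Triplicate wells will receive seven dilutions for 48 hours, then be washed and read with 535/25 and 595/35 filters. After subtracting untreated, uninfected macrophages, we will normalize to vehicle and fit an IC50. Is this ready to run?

Review. One blank serves every dose here, which is sound only if the treatment contributes no light. A substance that stays with cells and emits in the reporter's band gets recorded as reporter. That is probably why flavonol aglycones, at tens of micromolar, make parasites seem to survive in this assay despite washing, and their IC50s have to come from stained amastigote counts.

Such interference requires a molecule that can absorb the excitation light. Meglumine antimoniate is a colourless complex of antimony and an amino sugar alcohol, with nothing to excite at 535 nm, and fluorescence is known to work for it. Run the plates as written, with the single blank, and fit the IC50 from the readings.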